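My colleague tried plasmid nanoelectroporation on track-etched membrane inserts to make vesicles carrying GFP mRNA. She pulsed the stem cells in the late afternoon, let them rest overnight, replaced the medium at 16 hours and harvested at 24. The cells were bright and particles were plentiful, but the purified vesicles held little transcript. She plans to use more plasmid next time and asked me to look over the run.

Her best vesicles may have left with the morning medium change. Vesicle mRNA can peak with cellular mRNA at about 8 hours, some 4 hours before particle release does, then fade while cells still glow and secrete. Before adding plasmid, she should establish the timing on her inserts by saving and replacing medium every 4 hours from 0 to 32 hours. For each fraction, she should count purified vesicles and quantify DNase-treated transcript. She should then combine fractions from the first onward, ending where they bring plenty of vesicles but hardly any additional copies.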